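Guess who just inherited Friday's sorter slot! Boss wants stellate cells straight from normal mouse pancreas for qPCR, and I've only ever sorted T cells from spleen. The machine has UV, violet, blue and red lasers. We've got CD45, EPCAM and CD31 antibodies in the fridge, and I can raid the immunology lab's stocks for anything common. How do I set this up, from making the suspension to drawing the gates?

Your UV laser is the key, because quiescent stellate cells store vitamin A, which autofluoresces. Sort on that and use your three antibodies as a dump channel. Borrow Fc block, a far-red viability dye, SCA1, F4/80 for the dump and, ideally, PDGFR-alpha. Selecting SCA1-positive cells helps exclude mesothelium from the pancreatic surface, which escapes the dump and may pass the retinoid gate. Avoid DAPI and BV421, which overlap the retinoid signal.

Pool three to five mice, trimming away fat and lymph nodes. Inject each pancreas with about 1 mg/ml collagenase P in HBSS with calcium, plus 0.1 mg/ml each of DNase I and soybean trypsin inhibitor. Mince and digest at 37°C for 15 to 20 minutes, pipetting gently halfway. Unlike spleen, pancreas digests itself, so quench promptly in cold buffer with 10% serum. Filter at 70 µm, spin at 400 g for seven minutes and lyse red cells briefly.

Block, then stain for 20 minutes on ice, keeping DNase and trypsin inhibitor present. FITC for the dump, PE for PDGFR-alpha and PE-Cy7 for SCA1 work well. Protect everything from light, since retinoids bleach quickly, and refilter just before sorting. Bring unstained cells, single stains, SCA1 and PDGFR-alpha FMOs and spleen as a retinoid-negative reference.

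Ask for a 100 µm nozzle at about 20 psi and UV detection around 450/50. Draw a generous scatter gate, since droplets raise side scatter, then gate singlets, live cells and dump-negative cells. Plot UV against SCA1 and take the double-positive population, using PDGFR-alpha only as support because other fibroblasts and mesothelium can express it too. Expect a small population, perhaps only thousands of cells.

Sort into RLT Plus with beta-mercaptoethanol for a micro column, or TRIzol LS for larger volumes. Save some unsorted cells to check enrichment of Des and Dpt and depletion of Cpa1, Ptprc and mesothelial Msln and Upk1b. Mesothelial carryover in fresh digests is uncertain, so collect any UV-bright, SCA1-negative cells for comparison.

Try one mouse before Friday if you can. If debris swamps the signal, enrich on a Histodenz gradient first, accepting some loss. If there's no distinct UV population, sort dump-negative cells positive for both PDGFR-alpha and SCA1 and describe them as SCA1-positive fibroblasts.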